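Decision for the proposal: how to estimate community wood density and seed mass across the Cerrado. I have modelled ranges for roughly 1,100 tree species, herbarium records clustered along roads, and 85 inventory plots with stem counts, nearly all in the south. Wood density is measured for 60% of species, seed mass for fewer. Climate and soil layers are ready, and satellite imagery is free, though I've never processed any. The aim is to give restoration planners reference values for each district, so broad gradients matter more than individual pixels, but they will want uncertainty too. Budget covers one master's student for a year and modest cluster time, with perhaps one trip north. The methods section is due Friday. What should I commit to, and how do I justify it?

Commit to stacking your modelled ranges with species traits, weighting species equally, reporting district means and intervals, and validating against the plots. The justification is that only the ranges cover the whole Cerrado, while a model trained on 85 southern plots would extrapolate across the north. State that the values describe each district's species pool, which suits choosing species for planting.

Work at about 10 km, separating savanna from forest species. Check that the range models corrected for road bias, and refit with target-group background if not. Fill trait gaps by multiple imputation with phylogeny, log-transform seed mass, and test by withholding measured species. Repeat the stacking about 200 times, drawing from range and trait uncertainty, and widen the intervals if plot errors demand it.

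Validate against unweighted plot means, then report how much stem weighting shifts them. Equal weights can also approximate stem-weighted means if abundance is unrelated to the trait. That may not hold for Cerrado trees, so correlate log stem count with each trait within plots. Spend the trip on roughly 15 to 20 northern plots across soil and rainfall gradients, sampling common species that lack traits. Ask about Brazil's National Forest Inventory first, as it may fill some of that gap.

Modelling plot means directly from climate and soil may be better if planners need stem-weighted values, so include it as a southern comparison and extend it if northern plots become available. Skip raw imagery and use MapBiomas for vegetation masks.

Allow four months for data, five for modelling and fieldwork, and three for delivery.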